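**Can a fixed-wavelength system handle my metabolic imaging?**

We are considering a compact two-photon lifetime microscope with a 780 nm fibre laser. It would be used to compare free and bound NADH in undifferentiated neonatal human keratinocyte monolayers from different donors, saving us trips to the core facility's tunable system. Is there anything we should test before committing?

Yes, test the wavelength. These cells' mean lifetime lengthens by about half between 725 and 810 nm, likely because keratin mimics bound NADH, and a fixed laser cannot reveal that dependence.

At the core, image identical fields at 725, 750, 780, 810 and again 725 nm, alongside fibroblasts, matching buffer, power, pulse width and counts. A keratinocyte-only increase signals trouble. Favour 720–750 nm, although better metabolic accuracy there is unproven. Report ratios as apparent, verify donor differences by respirometry, and postpone buying until you have run the test.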